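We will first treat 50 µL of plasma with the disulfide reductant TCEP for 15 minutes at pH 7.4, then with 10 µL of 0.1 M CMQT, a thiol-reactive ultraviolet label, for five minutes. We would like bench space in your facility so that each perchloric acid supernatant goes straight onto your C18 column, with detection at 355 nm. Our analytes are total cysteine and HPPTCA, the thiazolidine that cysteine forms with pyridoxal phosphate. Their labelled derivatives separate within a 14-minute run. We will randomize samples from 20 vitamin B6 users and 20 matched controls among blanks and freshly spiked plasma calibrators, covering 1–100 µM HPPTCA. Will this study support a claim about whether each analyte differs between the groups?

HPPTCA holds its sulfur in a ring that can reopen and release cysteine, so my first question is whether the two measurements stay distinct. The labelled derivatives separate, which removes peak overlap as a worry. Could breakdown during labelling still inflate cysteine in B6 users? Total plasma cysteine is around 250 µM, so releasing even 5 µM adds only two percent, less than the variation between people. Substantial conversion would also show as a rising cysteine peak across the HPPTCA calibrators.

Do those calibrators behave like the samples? Being made in plasma, they should, but that helps only if enough HPPTCA reacts to give a steady, measurable peak. With its sulfur in a ring, it has no free thiol to offer CMQT. Is five minutes enough for the ring to open, and does acid really end the reaction when excess label remains?

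I cannot settle either point by argument, and what follows is an empirical property of the method. Most HPPTCA labelling happens after the acid goes in, taking around five hours at room temperature to reach a stable level. The cysteine signal stays nearly constant throughout. Fresh supernatants therefore give little or no HPPTCA peak, in calibrators and samples alike, and a real group difference could go unseen.

So the study should work for cysteine, but I would not trust it for HPPTCA as written. Give every acidified preparation five hours on the bench before injection. I am less sure of the exact interval than of the need to wait, so establish it first with hourly injections of one calibrator.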